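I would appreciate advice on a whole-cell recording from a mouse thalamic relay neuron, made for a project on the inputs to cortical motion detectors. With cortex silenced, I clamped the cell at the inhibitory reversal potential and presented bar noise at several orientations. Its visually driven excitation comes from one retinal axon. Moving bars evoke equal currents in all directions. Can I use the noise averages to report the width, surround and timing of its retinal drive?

Yes, the standard postsynaptic analysis will do. Trouble arises when a cell sums many overlapping inputs, because differences in their sizes, orientations and surrounds disappear into the total, even when they generate direction selectivity. That situation calls for mapping each input separately. Your cell is driven by one axon, so its current already reports a single retinal input.

Average the current following bar onset at each position in 20 ms bins, accounting for contrast sign. Confirm that the first and second halves of the recording give similar maps. Take latency and duration from the central position. At the time of the peak, measure the spatial profile's full width at half maximum. Use the opposite-signed flanks to estimate the surround's strength, extent and delay, and compare bar orientations to assess elongation.

Report the result as the receptive field of that retinal input as transmitted through its synapse, since synaptic dynamics contribute to the time course. Your moving bars have already shown that it is untuned, and you do not need to image terminals.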